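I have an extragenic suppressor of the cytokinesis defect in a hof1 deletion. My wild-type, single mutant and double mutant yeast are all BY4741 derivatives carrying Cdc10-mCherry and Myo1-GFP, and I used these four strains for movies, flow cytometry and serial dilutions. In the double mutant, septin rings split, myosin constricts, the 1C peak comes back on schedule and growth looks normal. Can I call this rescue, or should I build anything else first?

Movies, DNA profiles and colonies arise from neck remodeling, cell separation and long-term proliferation, respectively, so they can be combined when they describe the same genotype. Trouble comes in W303, where repairing the truncated BUD4 gene for imaging can change whether a suppressor restores division. Your BY4741 strains belong to the S288C lineage and already have full-length Bud4, and every assay used the same set. You need no additional BUD4 strains. Compare the four genotypes across independent isolates as usual, and report rescue of cytokinesis in BY4741.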